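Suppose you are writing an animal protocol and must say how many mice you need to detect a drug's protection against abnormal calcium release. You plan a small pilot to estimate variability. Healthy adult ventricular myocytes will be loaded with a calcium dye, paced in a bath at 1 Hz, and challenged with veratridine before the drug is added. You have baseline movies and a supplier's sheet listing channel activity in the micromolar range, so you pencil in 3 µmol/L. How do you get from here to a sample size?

Titrate veratridine from roughly 20 nmol/L before estimating any variance. In a freely beating cell, a tiny sodium leak can accumulate into calcium loading, so channel potency may mislead you a hundredfold or more. At 3 µmol/L, your pilot would probably describe irreversibly overloaded cells that no drug could protect. Count peaks falling between logged stimuli, expecting some within minutes. Step down for hypercontracture and cautiously up for unbroken regularity, since the starting dose is only provisional. Once events persist and cells survive, base your calculation on how suppression varies between mice.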